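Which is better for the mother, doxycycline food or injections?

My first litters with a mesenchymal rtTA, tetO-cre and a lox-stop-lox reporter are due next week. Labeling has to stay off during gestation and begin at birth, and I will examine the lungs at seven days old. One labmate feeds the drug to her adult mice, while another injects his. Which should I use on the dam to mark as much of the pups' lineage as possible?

Best answer: Use the food for the dam, and inject the pups. Both of your options deliver the drug through milk, which is thought to provide too little, and the cells you miss would make the lineage seem less important than it is.

Leave the cage on regular food until birth. That day, weigh the newborns and give each one 100 mg/kg doxycycline into the peritoneal cavity. If you dissolve it at 10 mg/mL in sterile saline, multiply the weight in grams by ten to get microliters. Choose a 30-gauge or finer needle and make sure the dose stays in. Start the dam on 625 mg/kg doxycycline food the same day and continue to P7. Your labeling window will span that whole week.

Confirm that undosed pups of this genotype are almost free of label, and measure how many driver-expressing cells turn on the reporter in dosed ones. The case for this route rests on limited experience, so include a food-only litter to see how much it matters for your driver.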